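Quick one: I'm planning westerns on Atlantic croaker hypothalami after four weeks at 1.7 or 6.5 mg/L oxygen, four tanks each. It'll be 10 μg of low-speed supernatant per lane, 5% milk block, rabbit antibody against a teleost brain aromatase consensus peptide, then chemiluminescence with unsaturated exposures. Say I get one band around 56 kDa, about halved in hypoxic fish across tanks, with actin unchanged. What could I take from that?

Let's start with what makes the light. It reports rabbit antibody bound at a position on the membrane, so we should ask whether a consensus peptide antibody could be recognising some other croaker protein. If aromatase were absent or unrecognised, we would expect a blank lane or stray bands at unrelated sizes. For an impostor to explain this result, it would have to be the only detectable target, run at aromatase's expected size and fall by half in hypoxia, while the real protein stayed invisible. That is possible, since this region of a gel is crowded, but unlikely. The peptide was chosen for conservation among teleosts, and teleost brain is unusually rich in aromatase. Peptide competition would add some support, though it would not by itself prove identity.

Next we ask whether preparation or loading could produce the drop. Aromatase sits in endoplasmic reticulum membranes, and a low-speed spin leaves microsomes in the supernatant, so we have kept the right fraction. A loading artefact would require hypoxic lanes to receive about half as much protein, consistently across tanks. Measured 10 μg loads and unchanged actin at unsaturated exposures argue against that. Actin can respond sluggishly to loading, but a hidden twofold error that follows treatment is a stretch, and a total-protein stain would readily show it.

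We can reasonably conclude that four weeks of hypoxia lowered immunoreactive brain aromatase protein in the hypothalamus to roughly half its normoxic level, per unit of extracted protein, with four tanks per treatment as the replication. That is consistent with a reduced capacity for local oestrogen synthesis. The blot does not measure enzyme activity or oestrogen levels, nor does it distinguish reduced synthesis from faster degradation or fewer expressing cells.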